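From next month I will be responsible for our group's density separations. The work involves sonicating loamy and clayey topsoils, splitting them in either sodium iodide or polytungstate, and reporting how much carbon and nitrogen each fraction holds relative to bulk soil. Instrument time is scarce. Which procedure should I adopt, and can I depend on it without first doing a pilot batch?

I should leave heavy fractions unwashed for carbon, using one liquid throughout. That means drawing off the liquid, then drying, weighing and homogenising the solids with their salt. Each pool is concentration × fraction mass ÷ starting dry soil mass.

Two things need no pilot. Omitting the usual three washes avoids their carbon loss, which is about a tenth of the soil's organic total and ranges from nearly nothing to a fifth. Also, salt dilution cancels arithmetically when concentration and mass both include it.

I do have to assay the powder for both elements and ask whether our analyser tolerates salt. Carbon recovery against bulk soil will be a routine check, and will fall somewhat short.

I cannot take nitrogen on trust. Some polytungstate adds it, and nitrogen-free iodide recovers only about half to four-fifths. Low-nitrogen polytungstate is worth trying but needs testing. Any return to washing would also need replicates that exclude a meaningful carbon loss.

I will start unwashed carbon work after the reagent and analyser checks, and test nitrogen recovery before reporting nitrogen.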